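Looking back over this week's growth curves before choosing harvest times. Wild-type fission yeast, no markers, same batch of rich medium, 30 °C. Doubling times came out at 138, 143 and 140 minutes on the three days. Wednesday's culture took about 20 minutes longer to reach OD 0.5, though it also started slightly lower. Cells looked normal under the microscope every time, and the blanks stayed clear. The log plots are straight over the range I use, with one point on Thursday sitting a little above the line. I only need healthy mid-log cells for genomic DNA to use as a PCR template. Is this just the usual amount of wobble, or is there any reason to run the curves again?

That's the usual wobble, and I wouldn't run the curves again. Doubling times of 138, 143 and 140 minutes are within about 2% of their mean, and right where wild-type fission yeast should be in rich medium at 30 °C.

Wednesday's delay fits the lower start: at a 140 minute doubling time, about 10% fewer cells costs 20 minutes. One slightly high point on an otherwise straight line is ordinary pipetting or reading scatter.

For the harvest:

1. Plan on 140 minutes per doubling. From OD 0.1, a growing culture reaches 0.5 in about five and a half hours. For a 16 hour overnight, dilute log-phase cells to about 0.004.
2. Set up a second flask at half that density, so you have a backup if the first overshoots.
3. Collect about 10 mL at around OD 0.5, wash once in water, and extract or freeze the pellet.

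The exact OD hardly matters for a PCR template, so harvest when it suits your day.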